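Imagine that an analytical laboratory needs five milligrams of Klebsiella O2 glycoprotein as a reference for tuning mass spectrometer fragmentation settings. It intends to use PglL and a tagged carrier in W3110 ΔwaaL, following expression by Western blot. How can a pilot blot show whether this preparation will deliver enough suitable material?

Each carrier molecule has one tag, whether or not it receives sugar. Unsaturated anti-tag signal therefore approximately counts carrier molecules. Bare molecules form one band, with signal B. Glycosylated molecules bear chains of varying length and form a higher ladder, with summed signal L, which disappears in a control lacking PglL.

It follows that conversion in induced whole-cell lysate is f = L/(L + B). If a litre yields N moles of carrier, about fN moles are glycoprotein. Planning from N alone overstates the supply by a factor of 1/f.

That factor can be large here. The apparently idle wbbH-wbbL genes suppress O2 glycosylation by PglL, so f can be near 0.1 with them and near 0.9 without them. Yet other systems achieve high conversion with just waaL deleted, which is why f is measured first. Because N may also change between strains, better conversion doesn't guarantee a proportional gain in product.

If f is high, retain the host. If it is low and O2 synthesis is confirmed, delete wbbH-wbbL, compare f and yield per litre with the parent, and prepare the reference from the superior strain.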